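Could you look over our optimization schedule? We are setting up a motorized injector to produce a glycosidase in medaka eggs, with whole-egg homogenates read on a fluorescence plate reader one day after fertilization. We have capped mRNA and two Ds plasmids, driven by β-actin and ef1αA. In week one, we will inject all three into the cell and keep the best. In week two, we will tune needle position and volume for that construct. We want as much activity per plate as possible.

Choosing a construct first and tuning delivery afterward is standard, but here it could eliminate your best producer. All three perform similarly in cytoplasm. In yolk, ef1αA rises about 3.5-fold, mRNA improves only slightly, and β-actin slips. Week one would therefore conceal a roughly fivefold gap between the plasmids. Aiming at the cell is also unnecessary, because your homogenates include protein made outside the embryo.

I would plan it this way:

1. Make ef1αA in yolk your expected production condition, but run every construct at both sites before dropping any. The ranking has narrow support and needs checking with your glycosidase.
2. Load each plasmid at 10 ng/µL with Ac transposase mRNA at 100 ng/µL. Set the injector to deliver 2–4 nL at the one-cell stage.
3. Allow a quarter more eggs for yolk groups, since about two thirds will survive.
4. After one day at 28°C, homogenize with the yolk included and rank the cleared extracts by activity per unit of total protein, using uninjected eggs for background.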